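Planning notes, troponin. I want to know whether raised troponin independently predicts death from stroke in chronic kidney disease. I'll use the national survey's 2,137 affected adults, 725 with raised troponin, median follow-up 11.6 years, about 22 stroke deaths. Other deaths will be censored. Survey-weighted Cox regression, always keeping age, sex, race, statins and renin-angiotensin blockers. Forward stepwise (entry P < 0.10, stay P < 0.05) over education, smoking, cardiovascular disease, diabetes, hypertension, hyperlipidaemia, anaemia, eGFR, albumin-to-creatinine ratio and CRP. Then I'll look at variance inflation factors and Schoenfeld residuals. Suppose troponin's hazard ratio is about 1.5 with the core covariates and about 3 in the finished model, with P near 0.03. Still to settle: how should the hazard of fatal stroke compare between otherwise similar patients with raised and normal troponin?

The information here comes from 22 stroke deaths, despite the 2,137 participants. Troponin and the core covariates already require at least six coefficients, and ten more candidates leave fewer than 1.5 events per variable considered. Unequal survey weights reduce the effective number further.

Patients with raised troponin generally have worse kidney function and more diabetes and cardiovascular disease. Adjustment is meant to cancel these differences, but with so few events, real confounders can easily miss the entry threshold while chance predictors enter with exaggerated coefficients. Adjusting for those conditions should mostly lower troponin's hazard ratio, so a rise from 1.5 to 3 suggests overfitting more than an unmasked effect. Variance inflation factors and Schoenfeld residuals would not detect this.

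Even at face value, a ratio of 3 with P near 0.03 implies a 95% interval of roughly 1.1 to 8, and that ignores the uncertainty from selection.

These data therefore cannot establish how the hazard compares in otherwise similar patients. It may be higher, but threefold is probably inflated, and no difference remains plausible. A small prespecified model, such as troponin, age, sex and eGFR, with shrinkage or a confounder score, should be reported as exploratory. Establishing independent prediction requires many more stroke deaths.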